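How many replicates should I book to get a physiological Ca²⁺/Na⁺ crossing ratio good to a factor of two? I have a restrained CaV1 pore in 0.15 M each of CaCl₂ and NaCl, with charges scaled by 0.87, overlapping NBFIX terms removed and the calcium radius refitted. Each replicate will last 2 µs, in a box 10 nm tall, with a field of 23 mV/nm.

Overbinding of calcium is the usual fear, but your scaled charges and refitted radius already address it. I would look instead at how strongly the system is driven. When a ratio depends on one route being much harder than another, a large applied force can narrow the gap, and replication then only sharpens the wrong number.

Your effective voltage is 0.87 × 23 × 10, or 200 mV. At that level sodium gets past the calcium in the filter far too readily, probably because the field weakens the block or helps it slip by. A few replicates would seem ample, and would understate selectivity more than tenfold.

This pore passes about one calcium per sodium at 200 mV, against some 35 at 100 mV, so halve the field to 11.5 mV/nm before booking anything. Sodium counts then set the cost. You need about ten for a 95% interval of roughly twofold either way, and they arrive about once in 10 µs. Book around 50 replicates, and keep some time in reserve, because that rate is poorly known. Pool only runs at the same effective voltage.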